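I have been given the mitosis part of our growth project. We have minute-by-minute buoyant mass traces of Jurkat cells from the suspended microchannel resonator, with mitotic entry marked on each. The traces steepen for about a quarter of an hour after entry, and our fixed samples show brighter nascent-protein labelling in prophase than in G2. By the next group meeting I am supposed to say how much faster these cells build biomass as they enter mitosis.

My first impulse is to quote the change in slope, but these cells are probably swelling just then. Water weighs almost nothing in medium, while any solutes entering with it can register. At a 24-hour doubling time, a cell gains about 0.7% in 15 minutes, so an extra 0.1% would look like nearly 15% faster growth. The brighter labelling doesn't rescue me, because translation can rise while swelling causes the extra mass gain.

Above all, I need traces with swelling blocked. I'll add vehicle or the sodium–proton exchange inhibitor EIPA, starting at 10 µM, one to four hours before mitosis, keep it present, and weigh every minute. I'll accept a dose only if volume or density shows suppressed swelling and G2 growth holds. If our entry marker relies on swelling, I'll need independent timing.

For each cell, I'll fit the last 30 minutes of G2 and the first 15 of mitosis, divide each slope by its window's mean mass, and take the mitotic-to-G2 ratio. Sliding fits of 4–10 minutes will show whether my window runs into the slowdown before metaphase. The inhibited rate is my better proxy for net biosynthesis. The mean vehicle ratio minus the mean EIPA ratio estimates the swelling-associated part.

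I must also show that EIPA spares translation. I'll give both arms ten-minute O-propargyl-puromycin pulses and normalise prophase cells, positive for phospho-histone H3 and cyclin A, to G2 cells in the same sample. I won't enrich by arrest, which suppresses growth.

If the excess vanishes with translation unchanged, I'll call it swelling-associated and report translation separately. If translation falls too, I can't separate them. If the excess survives verified inhibition, extra biosynthesis becomes more plausible. The near-standstill around anaphase should remain regardless.

The evidence behind this is thin, ion uptake is only proposed, and EIPA also alters pH and macropinocytosis. I can't borrow a fixed correction, and secretion remains uncounted.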